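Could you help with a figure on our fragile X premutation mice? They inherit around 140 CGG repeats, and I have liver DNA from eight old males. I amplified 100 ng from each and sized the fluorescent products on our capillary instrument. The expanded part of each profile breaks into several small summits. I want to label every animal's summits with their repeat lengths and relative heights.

Before labeling anything, amplify each male's DNA in at least four separate tubes and run each product individually. Your input contains thousands of genomes, but perhaps only a handful of long templates found each summit, so another reaction could draw a different profile. Reinjecting an existing product cannot test that.

Normalize by total area and match summits across tubes. Label each with its mean length and height, their standard deviations, and the fraction of tubes showing it, flagging unreliable ones. The evidence is sparse and concerns CAG tracts, so your replicates will show how much this matters for CGG.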